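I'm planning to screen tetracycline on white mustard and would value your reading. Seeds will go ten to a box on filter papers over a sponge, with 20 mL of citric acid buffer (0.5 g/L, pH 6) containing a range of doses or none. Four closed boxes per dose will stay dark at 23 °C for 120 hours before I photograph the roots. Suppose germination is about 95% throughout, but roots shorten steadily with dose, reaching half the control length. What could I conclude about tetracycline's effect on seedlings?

Germination stays at about 95%, so the shorter roots aren't a result of different numbers of seeds sprouting. That makes sense, since emergence relies largely on water uptake and stored reserves, while continued root growth needs sustained cell division and expansion.

Could the medium be responsible? Citrate can affect roots, but the controls get the same amount. Tetracycline is often supplied as the hydrochloride, so I'd also wonder about acidity. Your buffer is roughly 2.6 mM, though, and even 100 mg/L of drug adds only about 0.2 mM acid, shifting the pH by roughly 0.2 units. That wouldn't halve root length. Darkness limits photodegradation, and closed boxes limit evaporation. With each box treated as one replicate, four per dose should comfortably resolve an effect this large.

You could conclude that tetracycline inhibits early root growth in white mustard in a dose-dependent way, without reducing final germination over this range. Root length is the more sensitive endpoint, and the dose that halves it is your approximate five-day EC50 under these conditions.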